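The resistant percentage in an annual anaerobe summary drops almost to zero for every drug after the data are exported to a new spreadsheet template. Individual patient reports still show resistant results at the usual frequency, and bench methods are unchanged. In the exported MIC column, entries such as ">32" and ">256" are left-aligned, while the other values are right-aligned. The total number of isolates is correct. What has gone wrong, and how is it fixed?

The values with a ">" sign are stored as text, which is why they sit on the left, and the new template is almost certainly skipping them when it counts resistance. A formula such as COUNTIF with a numeric threshold ignores text. Those off-scale MICs are most of your resistant isolates, so they vanish from the numerator while still counting in the total.

Keep the original column and split it into a qualifier and a number. With the MIC in A2, =VALUE(SUBSTITUTE(A2,">","")) gives the number, and entries containing "<", "=", "≤" or "≥" need those removed too. Changing the cell format alone won't work.

Classify using both columns, because ">32" means more than 32. It is resistant when the breakpoint lies below that range, and should be flagged for review if the breakpoint is above the highest concentration tested. Make unreadable or blank entries show as errors so they can't default to susceptible. Alternatively, export the laboratory system's S/I/R interpretations and count those, provided the breakpoints were consistent all year.

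To confirm the fix, compare one drug's resistant count with the patient reports, and check that the categories add up to the number tested. Reissue the summary if it has circulated. No isolates need retesting.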